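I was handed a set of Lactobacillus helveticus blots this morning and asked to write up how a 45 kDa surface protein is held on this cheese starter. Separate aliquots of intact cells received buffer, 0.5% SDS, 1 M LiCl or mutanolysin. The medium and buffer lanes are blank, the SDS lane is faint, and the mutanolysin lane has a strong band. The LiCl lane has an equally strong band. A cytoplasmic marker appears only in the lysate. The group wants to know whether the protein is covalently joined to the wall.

My first thought is to be careful with that mutanolysin band. It would be ambiguous if the protein had resisted both washes, since digesting peptidoglycan frees tightly bound and trapped proteins along with covalently linked ones. In that case I would need a strain without sortases, a sorting-motif mutant or chemical evidence before claiming an anchor.

But this protein comes off in LiCl, in about the amount that digestion releases. Salt does not break the bond that a sortase makes. I am interpreting a successful extraction, so the ordinary reading holds, and I can finish with the routine checks.

1. I will confirm from the bench record that the lanes contain equal cell equivalents, calculated as optical density multiplied by culture volume, allowing for any concentration of the samples. My comparison of the two strong bands depends on that.
2. I will copy the wash conditions into the legend. The usual treatments are 1 M LiCl at 42 °C for one hour and 0.5% SDS at 25 °C for 90 minutes.
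3. I will look up the antibody validation, ideally a blot of a strain lacking the target, to be sure that I am following the right protein.
4. I will show the buffer lane and the cytoplasmic marker in the figure. They argue against release through handling or lysis.
5. I will present all the fractions together. The faint SDS band is no contradiction, because detergent and salt release different proteins. The digest band is also expected, because that aliquot still carried the protein when the enzyme was added.

My sentence for the report will be: "The protein is released from intact cells by 1 M LiCl, indicating non-covalent association with the cell surface." I will leave its binding partner open, since these blots do not identify it. There is no reason to request sortase mutants or linkage analysis.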